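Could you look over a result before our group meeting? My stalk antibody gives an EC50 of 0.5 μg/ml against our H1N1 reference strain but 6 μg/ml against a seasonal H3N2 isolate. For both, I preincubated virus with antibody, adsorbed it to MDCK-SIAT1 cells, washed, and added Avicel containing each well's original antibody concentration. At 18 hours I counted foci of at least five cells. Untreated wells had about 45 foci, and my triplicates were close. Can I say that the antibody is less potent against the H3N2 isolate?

Counts like yours arise when virus enters a cell and then spreads to enough neighbors to pass the size threshold. A stalk antibody can interfere at both stages. When it is washed away and the overlay contains none, its effect on spread is lost, and the EC50 can come out around ten times too high. Your Avicel, however, contained the full concentration. Both viruses faced antibody throughout, so timing gives you no reason to doubt the gap.

Go ahead with the ordinary analysis.

1. For each virus, calculate 100 × (1 − treated foci / untreated foci), using its own untreated wells.
2. Fit inhibition against log concentration, and confirm that both curves have points well above and below 50%.
3. Estimate the EC50 ratio and its confidence interval from the log EC50s of independent runs.
4. State that exposure was continuous and that a focus meant at least five cells.

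You can tell the group that the antibody is about twelvefold less potent against this isolate in your assay. The protocol needs no change.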